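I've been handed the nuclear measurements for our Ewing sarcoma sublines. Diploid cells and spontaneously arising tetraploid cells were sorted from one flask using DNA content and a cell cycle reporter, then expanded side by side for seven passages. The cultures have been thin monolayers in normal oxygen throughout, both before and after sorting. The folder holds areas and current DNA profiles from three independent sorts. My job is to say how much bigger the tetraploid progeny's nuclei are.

The usual approach is to divide by the median of the sibling diploids, and its weakness is that it assumes those siblings stayed the same during expansion. That can fail after severe hypoxia, when sorted diploids may develop enlarged nuclei several passages later and pull the ratio toward one.

These cultures have been in normal oxygen throughout. There is no exposure to produce that delayed effect, and the sibling diploids are already a never-hypoxic, passage-matched reference. I'll use them.

For each sort, I'll confirm the fraction labels against the DNA profiles, take the diploid median at passage seven, and calculate log2(area / diploid median) for every nucleus. I'll draw both distributions with common bins chosen from the pooled values. Then I'll report the median ratio and the share of tetraploid nuclei above the diploid 95th percentile, treating each sort as one replicate.

A doubling of volume with unchanged shape would give about 1.6 times the area, which gives me a rough scale. The ordinary sibling comparison answers this question.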